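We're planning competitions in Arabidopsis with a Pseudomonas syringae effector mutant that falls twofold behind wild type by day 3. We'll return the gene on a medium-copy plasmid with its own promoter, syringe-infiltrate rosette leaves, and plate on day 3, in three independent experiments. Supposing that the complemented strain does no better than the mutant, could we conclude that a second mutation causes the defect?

Your conclusion would rest on one negative reading, taken at a time known to suit a different event. Until enough time passes, a gradual response and no response give the same number. Leaves engineered to make bioplastic, for instance, can yield none when fluorescent reporters are brightest, probably because the polymer accumulates much more slowly.

You know when the defect shows, but not when its correction should. If correction comes later, you would go hunting for a mutation that doesn't exist. In bean, even native-promoter plasmids can give no rescue at day 4, little or none at day 7, and apparently full rescue at day 14. The reason is untested, and I can only suspect the same of Arabidopsis.

You could therefore claim only that no rescue was detectable on day 3. To say more, follow wild-type growth at your dose, and choose harvests covering the rise, the early plateau and the late, symptomatic plateau. Commit to the last as your endpoint. Compete both strains separately against wild type throughout, because late rescue counts only if the uncomplemented mutant is still losing.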